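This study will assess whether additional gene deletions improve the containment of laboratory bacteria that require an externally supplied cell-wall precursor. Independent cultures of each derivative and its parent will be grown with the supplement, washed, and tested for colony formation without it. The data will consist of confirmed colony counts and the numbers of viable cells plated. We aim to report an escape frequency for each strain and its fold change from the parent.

The natural first choice is to compare counts on unsupplemented LB. However, weak-walled escapees probably rupture there, which can understate escape and exaggerate a deletion's benefit. We will therefore also plate every culture on brain-heart infusion agar with final concentrations of 100 g/L sucrose and 5 mM magnesium sulfate, confirming colonies on their source medium. Escapees per viable cell and derivative-to-parent ratios will be reported by medium, with confidence intervals. Containment claims will use each strain's higher frequency. No fixed multiplier will replace this measurement, because the evidence covers only a few E. coli strains.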